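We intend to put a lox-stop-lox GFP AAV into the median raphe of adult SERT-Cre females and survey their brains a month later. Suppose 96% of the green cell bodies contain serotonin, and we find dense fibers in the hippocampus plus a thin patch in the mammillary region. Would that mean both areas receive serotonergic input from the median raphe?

It would make both areas candidates. Even when most labeled raphe neurons contain serotonin, some GFP axons lack serotonergic staining. The vector can express without Cre, which probably contributes, and your thin patch could come entirely from a few other neurons.

Stain both areas for GFP together with SERT or serotonin. Follow individual fibers through confocal planes, requiring the marker to stay with them, and check that neighboring serotonin axons stain at that depth. Record GFP-only fibers as unconfirmed. Call each projection serotonergic only once its own axons carry the marker.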